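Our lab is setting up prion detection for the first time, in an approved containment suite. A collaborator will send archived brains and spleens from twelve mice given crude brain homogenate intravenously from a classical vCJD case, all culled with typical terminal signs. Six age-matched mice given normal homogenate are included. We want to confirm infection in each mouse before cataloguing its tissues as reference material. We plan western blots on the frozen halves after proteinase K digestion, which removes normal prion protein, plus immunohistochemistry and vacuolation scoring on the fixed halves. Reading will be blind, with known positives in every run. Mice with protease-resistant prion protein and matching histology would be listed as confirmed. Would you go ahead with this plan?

Confirmation could fail if sick mice carried too little protease-resistant prion protein to detect. That can happen in some prion transmissions, particularly with unusual inocula or on crossing a species barrier. Here, however, the source is classical vCJD brain and every recipient reached typical terminal disease. It is established knowledge of this agent that such mice generally have abundant resistant protein and clear brain pathology. Digestion destroys some abnormal protein along with the normal form, but terminal brain usually remains detectable after tenfold to hundredfold dilution, so even losing half would leave ample signal.

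The intravenous route raises a question of lag, because the spleen generally accumulates prions months before the brain does. An early cull could therefore yield a negative brain from an infected mouse. Terminal neurological signs indicate that this lag has passed. Spleen levels may vary with the mouse line, but a weak spleen would not overturn a positive brain with matching histology.

Leftover inoculum could in principle give a false positive. Yet it was diluted through the whole animal, largely taken up by liver and spleen, and then subject to many months of clearance. Even if a tenth of a percent had lodged in the brain, that trace could not explain a strong blot together with widespread deposits and spongiform change. Those require propagation.

Age and inexperience are the remaining candidates. Old mice can develop vacuoles, but the six age-matched controls show that background under blind scoring. Incomplete digestion would leave bands in those same controls, while excessive digestion or failed staining would show in the known positives. Blotting frozen tissue and staining fixed tissue also gives each method suitable material, and the pathology is usually bilateral enough for the halves to agree. Any discordant animal would simply remain unconfirmed, which is appropriate for a reference collection.

It is very likely that all or nearly all twelve mice will meet the criteria and that the controls will be negative. The work should go ahead as planned.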